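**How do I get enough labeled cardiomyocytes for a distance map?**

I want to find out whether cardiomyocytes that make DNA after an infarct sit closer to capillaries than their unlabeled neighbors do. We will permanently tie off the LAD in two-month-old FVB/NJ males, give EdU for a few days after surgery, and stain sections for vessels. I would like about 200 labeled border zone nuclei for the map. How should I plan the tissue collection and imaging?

**Best answer:** Move your injections first, because their timing largely determines how many nuclei you can map. In these mice, cardiomyocyte labeling is highest around days 12–15. EdU tags only DNA made soon after a dose, and a first-week course yields about a tenth as many positives or fewer.

Give 200 µg intraperitoneally on each of days 12, 13, 14 and 15, and collect the hearts on day 17. Assign nuclei with a Tnnt2 intronic RNAscope probe, since labeled endothelial nuclei mistaken for cardiomyocytes would create the very association you are testing. Measure capillary distances for labeled and unlabeled cardiomyocyte nuclei, keeping hearts and zones separate. The map will describe DNA synthesis during the peak, without showing division.

Even then, only around 0.5% of cardiomyocyte nuclei will be positive in the border zone, and 2% in the infarct. Finding 200 border zone positives means screening roughly 40,000 cardiomyocyte nuclei, whereas your original schedule could require 400,000 or more. Budget imaging for at least 40,000 across the cohort, and start injecting on day 12.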